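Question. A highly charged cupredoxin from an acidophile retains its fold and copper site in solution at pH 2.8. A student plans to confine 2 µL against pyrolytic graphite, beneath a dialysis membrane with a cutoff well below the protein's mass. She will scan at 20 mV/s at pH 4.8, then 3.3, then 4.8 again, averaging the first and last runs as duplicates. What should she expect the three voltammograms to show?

Model answer. One might expect the signal to dwindle as buffer changes carry protein off, but it cannot cross this membrane.

The weak point is that the plan relies on a property of the dissolved molecule to predict reversibility at an interface. An adsorbed protein experiences forces from the solid as well as those holding it folded. Changing its charge may tip that balance towards an inactive structure, and restoring the buffer need not restore the structure.

This argument cannot give the threshold, which has to be known from measurement. On graphite, however, an acid-stable cupredoxin's wave can be nearly lost by pH 3.5. If hers is similarly vulnerable, she should expect a clear wave, then little or none, then no real recovery. The protein is probably still present but distorted, although that mechanism is unproven. Her supposed duplicates would average a working film with an inactivated one.

Even an acid-stable protein can make a one-way trip when acidified on an electrode, and the limit belongs to each combination of protein and surface. She should collect both duplicates at pH 4.8 before any acid exposure. She should then approach the limit in small steps, with a fresh film at each pH, returning each to 4.8. Recovery is the final baseline-subtracted peak area divided by the initial area, judged against a control given the same exchanges at constant pH. She should neither reuse an unrecovered film nor extract a midpoint from whatever remains at pH 3.3.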